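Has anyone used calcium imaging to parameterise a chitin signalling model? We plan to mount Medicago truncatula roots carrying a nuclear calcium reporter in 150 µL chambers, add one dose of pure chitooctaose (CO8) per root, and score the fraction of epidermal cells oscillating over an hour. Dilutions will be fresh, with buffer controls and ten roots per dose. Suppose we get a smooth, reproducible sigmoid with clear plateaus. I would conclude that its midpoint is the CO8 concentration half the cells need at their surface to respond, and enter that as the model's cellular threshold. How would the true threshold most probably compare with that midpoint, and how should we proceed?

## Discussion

What does the midpoint measure? It gives the added concentration at which half the cells respond. The model needs the concentration at their surface. Are those equal? Only if the root leaves the dose largely intact.

Can I set aside the usual problems? Fresh dilutions cover storage losses. Buffer controls reveal responses to handling. Ten roots per dose and clear plateaus should give a sound fit. An hour is also ample for a molecule this small to diffuse across a thin unstirred layer, provided nothing consumes it.

Does anything consume it? Very likely. Roots release chitinases and hold them in their walls, and CO8 is a good substrate. It must cross that wall to reach its receptors. A single dose in 150 µL has no replacement supply. At 10 nM, the chamber holds only 1.5 picomoles. Modest cleavage or binding could lower the bath concentration, and the level at the membrane could be lower still.

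Would the curve warn me? Probably not. Well below enzyme saturation, cleavage removes a similar fraction at every dose. That shifts the sigmoid to the right while leaving it smooth and reproducible.

Could the fragments reverse my conclusion? Shorter oligomers such as CO4 also trigger nuclear oscillations in Medicago. They could mask some of the loss. But further cleavage gives largely inactive pieces, so I still expect a net loss of stimulus.

The true threshold is therefore most probably below your midpoint. I am fairly confident of that direction, but I cannot give a reliable factor. I would repeat the curve under continuous perfusion with fresh CO8, raising the flow until the midpoint stops falling. Enter that limiting value as an upper bound on the cellular threshold, since loss within the wall may persist.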